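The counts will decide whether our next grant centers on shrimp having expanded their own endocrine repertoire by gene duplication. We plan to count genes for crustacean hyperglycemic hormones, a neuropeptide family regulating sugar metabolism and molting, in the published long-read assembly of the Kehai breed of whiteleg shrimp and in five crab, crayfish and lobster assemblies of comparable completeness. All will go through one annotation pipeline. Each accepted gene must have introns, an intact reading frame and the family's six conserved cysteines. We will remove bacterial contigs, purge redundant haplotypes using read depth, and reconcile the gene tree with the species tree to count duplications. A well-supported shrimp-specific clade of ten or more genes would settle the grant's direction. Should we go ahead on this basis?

Shrimp genomes are highly heterozygous, so two alleles can easily be assembled as two genes. Such copies each receive about half the expected read depth, however, and our purge should catch most of them. Uneven gene discovery also seems unlikely to create a difference of ten, given comparable assemblies and one pipeline. Requiring intact frames and all six cysteines deals with obviously decayed copies.

The harder question is whether every gene that passes belongs to the shrimp's own repertoire. Penaeid genomes harbor endogenous nimaviruses, large DNA viruses related to white spot syndrome virus. The Kehai assembly contains multiple copies of one, and that element carries genes resembling crustacean hyperglycemic hormones. These viruses also have genes with introns, so splicing does not establish that a gene is an ordinary host gene.

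If we follow such a gene through our filters, it can have introns, an open frame and six cysteines. It is not bacterial, and copies at separate insertion sites are not redundant haplotypes. Because those copies descend from a shared viral ancestor, they would tend to group together with strong support. If the other five species lack the element, reconciliation would then record their branching as shrimp duplications. As an illustration, three genes per element across four insertions would give twelve, clearing our threshold without any expansion of the shrimp's endocrine system.

Penaeids do also have genuine expansions of this family, so the hypothesis may well survive. What separates the explanations is the neighborhood of each gene, which long reads should often let us see.

I am confident that the risk is real, though unsure how much of the count it affects, so we should change the decision rule before committing the grant. We should classify every candidate locus in all six assemblies by searching its surrounding contig for nimavirus genes, setting aside viral loci and contigs too short to judge. Then we should rerun the reconciliation and apply the threshold of ten only to genes in clear host surroundings.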